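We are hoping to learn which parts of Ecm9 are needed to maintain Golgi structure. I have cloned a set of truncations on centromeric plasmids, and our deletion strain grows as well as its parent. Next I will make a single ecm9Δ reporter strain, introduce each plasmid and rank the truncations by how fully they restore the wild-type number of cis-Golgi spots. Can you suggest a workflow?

The customary reporter would be tagged Anp1 or Mnn9, but both are depleted from the ecm9Δ Golgi, so your ranking could reflect enzyme retention instead of structure. You might never obtain the reporter strain either, since good growth doesn't mean weakened mannosylation can withstand a tag.

Build it with Yol107w-3×EGFP, a fusion outside that machinery which the deletion tolerates. Its cis localization needs verifying against Anp1 in wild type. Compare empty-vector and full-length controls for total fluorescence, punctate fluorescence and overlap with Sec7. Rank truncations only if spots are reliably detectable in both and their counts differ.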